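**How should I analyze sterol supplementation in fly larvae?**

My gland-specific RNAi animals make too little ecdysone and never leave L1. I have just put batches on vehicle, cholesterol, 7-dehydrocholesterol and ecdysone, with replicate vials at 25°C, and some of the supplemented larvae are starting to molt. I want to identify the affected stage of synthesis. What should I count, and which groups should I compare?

Wait until day 5, then count L1, L2 and L3 separately and note body size. The informative comparison is each sterol against ecdysone at L3.

RNAi leaves some activity, and added substrate raises hormone output. Even with many enzymes reduced, most larvae may therefore become small L2s on either sterol. A significant advantage over vehicle at that stage cannot tell you where the fault is.

From the L3 fractions, compute (sterol − vehicle)/(ecdysone − vehicle). A value near one indicates full rescue, although there is no validated cutoff, so consider the scatter among vials. If ecdysone itself gives few L3s, fix that first.

Keep the cholesterol vials going, because essentially normal development would point to uptake or trafficking. Poor rescue by cholesterol with full rescue by 7-dehydrocholesterol puts the last limiting step between them. If only ecdysone works fully, your panel cannot separate a later block from general weakness. Add 5β-ketodiol and 5β-ketotriol to see whether rescue jumps or climbs gradually. Dosing differences can also create a gradient, so check enzyme transcripts in dissected ring glands.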